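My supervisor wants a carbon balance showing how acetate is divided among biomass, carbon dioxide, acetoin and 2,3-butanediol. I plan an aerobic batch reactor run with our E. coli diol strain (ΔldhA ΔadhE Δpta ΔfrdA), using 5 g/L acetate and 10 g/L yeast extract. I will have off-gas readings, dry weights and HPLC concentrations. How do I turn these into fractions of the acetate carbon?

A quick balance would assign acetate diols that this strain makes almost equally well from yeast extract alone. Subtracting that background would leave a product term near zero.

Change to defined medium containing vitamins, 5 g/L acetate and 0.88 g/L aspartate, supplied only at the outset. Convert everything to moles of carbon, and divide each output by the acetate plus aspartate carbon consumed. Roughly 30% of the diols will still be background, so include a run without acetate. Close the balance on both substrates, and report the difference between runs as acetate's net contribution.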